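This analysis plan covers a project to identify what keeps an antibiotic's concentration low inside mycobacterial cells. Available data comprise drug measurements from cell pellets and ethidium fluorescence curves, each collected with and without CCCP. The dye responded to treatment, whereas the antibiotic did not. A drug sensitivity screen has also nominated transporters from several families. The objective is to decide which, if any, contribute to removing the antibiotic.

CCCP was validated only with ethidium, and a dose sufficient for that dye can miss proton-driven export of another molecule. We will therefore retain every transporter family, giving ATP-driven candidates no preference. After knocking down each candidate, we will fix half the culture to stop transport and compute R = depleted / undepleted drug accumulation within each half. R above one only in live cells will suggest efflux, while elevation in both will suggest altered permeability. Attribution to a pump will also require reversal by active, but not similarly expressed inactive, protein.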